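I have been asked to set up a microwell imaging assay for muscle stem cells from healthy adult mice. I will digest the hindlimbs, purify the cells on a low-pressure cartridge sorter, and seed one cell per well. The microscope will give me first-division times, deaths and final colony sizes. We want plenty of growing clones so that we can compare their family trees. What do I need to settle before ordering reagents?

Every clone I film will descend from a cell that went through dissociation, which activates p38 and JNK within 40 minutes. A gentle sorter comes too late to prevent that. Isolating with SB202190 and SP600125 improves yield, survival and expansion, and without them I should expect about half the proportion dividing by two days. I need both, since only the combination makes colonies bigger.

Why does it help? Probably the kinases push the cells into activation too early and compromise their survival. The kinase activation and the benefit are known, but the link between them is an interpretation, and the compounds may also work through other targets. That uncertainty gives me no reason to skip them. It does mean I should avoid swapping in whichever p38 inhibitor is in our freezer.

I will put 10 µM SB202190 and 2.5 µM SP600125 into the 40-minute collagenase A and dispase II digest, the red cell lysis, the antibody mix and the cartridge buffer. Harvest and wash buffers will get 1 µM and 0.25 µM, respectively.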